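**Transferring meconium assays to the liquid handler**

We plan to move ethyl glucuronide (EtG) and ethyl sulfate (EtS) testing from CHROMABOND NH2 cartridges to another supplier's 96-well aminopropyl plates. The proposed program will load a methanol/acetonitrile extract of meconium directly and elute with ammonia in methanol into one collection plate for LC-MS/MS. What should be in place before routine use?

1. Program separate elutions, because methanolic ammonia leaves large meconium interferences on aminopropyl silica.
2. Include the hexane and dichloromethane steps, since the established cleanup uses them.
3. Elute EtS with 5:95 ammonium hydroxide (25%)/acetonitrile, which in cartridge experience leaves EtG and impurities bound. Clear impurities with 1% formic acid in methanol, then elute EtG with 3%.
4. Run spiked meconium beside the full cartridge procedure, because this sorbent differs. Examine every fraction for both analytes and interferences.
5. Approve the plates, with matrix-matched calibration, only if recovery and cleanliness are maintained.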